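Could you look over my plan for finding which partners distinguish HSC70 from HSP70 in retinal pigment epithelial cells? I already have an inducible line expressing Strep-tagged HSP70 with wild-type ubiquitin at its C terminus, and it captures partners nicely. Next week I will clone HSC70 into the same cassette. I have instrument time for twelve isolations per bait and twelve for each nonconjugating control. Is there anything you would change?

I would change the cassette's ubiquitin to K48R before cloning. Left as it is, it will probably give you almost no HSC70 partners, despite working for HSP70. The presumed reason is that chains grow from lysine 48 and mark the trapped complexes for destruction.

Remake your HSP70 line and both controls with the same lysine-to-arginine substitution, so that the comparison reflects the chaperones alone. Before using your instrument time, blot for conjugate ladders in the active lines and confirm their absence in the controls. Keep your planned replication.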